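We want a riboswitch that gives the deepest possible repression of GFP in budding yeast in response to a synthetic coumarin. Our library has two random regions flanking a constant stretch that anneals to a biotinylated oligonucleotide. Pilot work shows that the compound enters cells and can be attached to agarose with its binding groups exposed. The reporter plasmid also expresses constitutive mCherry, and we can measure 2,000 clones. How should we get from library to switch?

Run Capture-SELEX and column SELEX side by side, and give most of the screen to late column pools, even if their typical clone does nothing. This follows from what each selection pays for.

Let h be the chance that an RNA anneals and r the chance that ligand then releases it. After n capture rounds, its abundance is proportional to its starting abundance times (hr)^n. Structural switching raises r, so switches accumulate. Yet an aptamer that incorporates the constant stretch into its fold has a small h, and pays that penalty every round. Strong repression in yeast does nothing to offset it.

On coumarin agarose, survival depends on binding and elution, and h drops out. Such an aptamer can persist, although it will be surrounded by binders that regulate nothing. If its frequency is f, the chance of missing it in N clones is about exp(−Nf). Setting this to 5% gives N ≈ 3/f. The median tells you almost nothing about so rare a clone.

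The procedure is therefore as follows.

1. Take half the library through about seven capture rounds, eluting for five minutes with 100 µM ligand. Finish when elution has clearly risen twice running.
2. Separately, give the other half about ten column rounds. Preclear on blank agarose, bind, wash with twelve column volumes and elute with 500 µM ligand. Increase washing after enrichment, and counter-select if nonspecific retention climbs. Save all rounds, because weaker eluent can deplete good switches.
3. Insert approximately capture rounds five and seven and column rounds six, eight and ten into the 5′ UTR. Presort for GFP without ligand.
4. For 100 clones per pool, divide GFP/mCherry without ligand by GFP/mCherry with it.
5. When capture hits recur, draw the remaining 1,500 from late column pools, reaching f of about one in 500.
6. Retransform outliers regardless of read count, confirm dose response and specificity, and tune closing-stem length and stability.

The argument shows that capture can miss the best switch, but evidence on how often is sparse. Measuring annealing for your column hits will show whether it happened here.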